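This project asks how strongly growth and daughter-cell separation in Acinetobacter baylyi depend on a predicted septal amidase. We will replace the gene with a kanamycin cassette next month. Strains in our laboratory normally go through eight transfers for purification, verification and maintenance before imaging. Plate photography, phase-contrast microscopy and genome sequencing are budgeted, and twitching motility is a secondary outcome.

**Primary estimate.** Severity will be estimated from the least passaged cultures available. An amidase mutant can shed much of its defect in roughly five transfers while sequencing reveals no suppressor, so our usual schedule could make an important enzyme look dispensable. Support for this is qualitative and limited to one species. We will therefore test for it directly, assuming no safe transfer count or correction factor.

**Isolation.** We will freeze four independently constructed mutants as soon as colonies can be picked, keeping tiny and sticky ones. Every transfer, including those during construction, will be logged. Any isolate lacking an early stock will be remade.

**Baseline.** Colony size, texture and cell morphology will be recorded at once, while verification proceeds. Growth will first be assessed on agar, since badly impaired cells may fail in liquid.

**Main comparison.** Mutants and parent will undergo eight transfers, matching our working cultures, with intermediates frozen. Early and late stocks will then be examined on the same day after minimal regrowth.

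**Outcomes.** Gently prepared wet mounts will supply complete chain-length distributions and clump counts. We will look especially for loss of the longest chains, because short ones may occur throughout. Electron micrographs can miss clumped chains and will not be used for counting. Growth, texture, chaining and twitching will be analysed separately, as one may persist while others recover.

**Genetic checks.** We will sequence both ends of each series to seek secondary mutations and complement the deletion to link defects to the gene. Neither establishes that severity was preserved.

**Reporting.** Traits that weaken will be reported in both states with passage numbers. Where independent fresh isolates match their descendants, later cultures may be used for that trait. Adaptation within the founding colony will remain a stated limitation, which inducible depletion could probe.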